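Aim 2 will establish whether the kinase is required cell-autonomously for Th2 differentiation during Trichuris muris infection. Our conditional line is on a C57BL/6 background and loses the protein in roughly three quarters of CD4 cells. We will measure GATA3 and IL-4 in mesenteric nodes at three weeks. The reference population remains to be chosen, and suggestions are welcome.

Review. The choice is harder than it appears, because the cells under study help to create the conditions for their own differentiation. In any such collective response, a defect in the majority can spread to genetically normal bystanders through loss of the common stimulus.

The tempting reference is the quarter that escapes Cre. Yet if kinase-deficient cells make little IL-4, those escapers will probably be underinduced. You would underestimate the defect, and might attribute the whole phenotype to the environment.

The proposal should state that similar impairment in deleted cells and escapers doesn't exclude an autonomous requirement, and name wild-type donor cells in mixed chimeras as the reference. Transplant equal quantities of CD45.2 mutant and CD45.1/CD45.2 control marrow into irradiated CD45.1 recipients, and infect after eight weeks or more. About 60% of donor T cells should then carry the kinase. Gate out the host, and stain for the protein so that escapers don't dilute the mutant result. Verify the control donor response against control-only chimeras, lowering the mutant share if it is weak. A paired deficit in mutant cells beside responding controls would then establish your claim.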